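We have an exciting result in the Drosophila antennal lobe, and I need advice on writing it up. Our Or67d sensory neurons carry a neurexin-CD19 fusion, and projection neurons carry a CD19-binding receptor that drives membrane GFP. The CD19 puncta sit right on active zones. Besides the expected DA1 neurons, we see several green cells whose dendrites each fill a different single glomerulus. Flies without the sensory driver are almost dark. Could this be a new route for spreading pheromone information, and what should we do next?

Images like these arise when ligand on one cell engages synthetic Notch on another, which requires touch but no synapse. Neurexin fusions reach active zones yet also sit on axon shafts, where they probably activate passing neurons. Your extra cells are most likely false partners, and the dark control only shows that their labeling depends on the driver.

Keep your preparation, because it makes a good specificity test, and change the ligand. Try CD19's extracellular domain after the transmembrane segment of neuronal synaptobrevin, and separately at the amino terminus of syndecan. Use a receptor bearing neuroligin's intracellular tail.

For every construct, count labeled uniglomerular neurons with dendrites outside DA1, keeping multiglomerular cells in another column. Accept only constructs that stay at the driverless level while still labeling DA1 neurons. If expected cells are missing, stain for the receptor, then try two ligand copies and recount the mismatches.

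These fusions have limited validation and other groups' experience varies, so let your own counts decide. Any surviving surprise needs electron microscopy or paired recordings.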